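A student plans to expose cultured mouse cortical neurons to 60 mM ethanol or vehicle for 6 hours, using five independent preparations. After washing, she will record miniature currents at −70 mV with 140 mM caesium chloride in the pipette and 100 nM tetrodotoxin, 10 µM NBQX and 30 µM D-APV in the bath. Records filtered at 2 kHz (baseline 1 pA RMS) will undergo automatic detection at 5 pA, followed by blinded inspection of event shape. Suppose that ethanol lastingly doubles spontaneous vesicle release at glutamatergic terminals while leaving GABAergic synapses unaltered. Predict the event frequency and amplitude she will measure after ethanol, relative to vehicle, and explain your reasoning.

Both frequency and amplitude should be essentially the same after ethanol as after vehicle.

Tetrodotoxin suppresses action potentials, NBQX blocks AMPA receptors and D-APV blocks NMDA receptors. The remaining events are therefore miniature GABA-A currents. Their frequency reflects release at GABAergic terminals, and their amplitude mainly reflects the postsynaptic response to one vesicle. Ethanol has changed neither.

The high pipette chloride puts the chloride reversal potential near 0 mV, so these currents flow inward at −70 mV, just as glutamate currents would. Could the doubled glutamate release leak into the count? Residual events would have to exceed 5 pA, but 10 µM NBQX is a near-saturating concentration and should reduce a typical event of roughly 20 pA to below 1 pA. Any NMDA current surviving APV would be small and slow. Noise is also negligible, since the threshold is five times the baseline RMS, shapes are inspected blind, and rare false events would affect both groups equally.

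The extra glutamate release thus goes undetected, and both ethanol-to-vehicle ratios will be close to 1.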